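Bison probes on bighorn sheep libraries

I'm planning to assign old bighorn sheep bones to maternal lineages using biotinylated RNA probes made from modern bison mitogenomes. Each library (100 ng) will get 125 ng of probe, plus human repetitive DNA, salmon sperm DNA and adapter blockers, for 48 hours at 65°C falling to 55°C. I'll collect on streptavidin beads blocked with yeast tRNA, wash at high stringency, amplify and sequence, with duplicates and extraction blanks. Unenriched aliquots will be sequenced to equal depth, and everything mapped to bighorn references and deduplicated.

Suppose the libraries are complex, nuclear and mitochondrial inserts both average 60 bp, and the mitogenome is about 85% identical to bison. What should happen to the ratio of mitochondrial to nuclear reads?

If this experiment gave you a wrong lineage despite clean blanks and matching duplicates, I would work backwards to the hybridisation and wash, because any sequence bias there would repeat in both duplicates. At 85% identity, a 60 bp insert carries about nine mismatches to its probe, which lowers the melting temperature by very roughly 10–15°C. However, RNA–DNA hybrids are stable, and your long incubation with excess probe ends at a fairly permissive 55°C. The mismatches are also clustered, so the rRNA genes and conserved coding stretches will bind much better than the average suggests. To abolish enrichment, the wash would have to remove even those fragments down to the level of nonspecific nuclear carryover, which is unlikely. The realistic cost is thin coverage in divergent stretches, especially the control region.

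The other thing your controls would miss is capture of nuclear copies of mitochondrial sequence, which could map to the mitogenome and supply false variants. These would have to rival the true mitochondrial reads at a site to change the consensus. Bone usually contains many mitogenomes per nuclear genome, and your equal insert lengths give no hint of preferential mitochondrial degradation, so they should remain a small minority. They are also far too small a part of the nuclear genome to cancel the enrichment.

You should therefore see the mitochondrial to nuclear ratio rise substantially over the unenriched aliquots. My rough expectation is tens to hundreds of times, with the exact gain depending on the wash and background carryover. Because the libraries are complex, that gain should survive deduplication, although nuclear and environmental reads may still outnumber mitochondrial ones. Go ahead as planned, and treat poorly covered positions as missing when you assign lineages.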